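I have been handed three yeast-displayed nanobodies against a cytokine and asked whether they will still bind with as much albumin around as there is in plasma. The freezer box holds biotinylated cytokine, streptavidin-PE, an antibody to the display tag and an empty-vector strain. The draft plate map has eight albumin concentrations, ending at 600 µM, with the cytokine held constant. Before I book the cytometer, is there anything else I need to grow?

I should grow an unrelated binder of this cytokine, one that ignores albumin, and give it all eight concentrations. With this stain, abundant albumin can brighten cells that capture target while the others stay dark. Subtracting my empty-vector strain would leave that boost in place, and a partly blocked nanobody might look perfectly steady.

I'll judge each nanobody against the extra strain's curve. Climbing together means retained binding, while lagging makes me suspect competition. Evidence for the boost is thin, so that curve must also show me its size on yeast.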